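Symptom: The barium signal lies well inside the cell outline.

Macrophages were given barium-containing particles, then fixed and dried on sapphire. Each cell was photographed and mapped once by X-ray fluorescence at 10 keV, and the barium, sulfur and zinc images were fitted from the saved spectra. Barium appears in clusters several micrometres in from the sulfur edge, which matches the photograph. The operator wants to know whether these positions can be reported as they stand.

Assessment: The overlay is valid. A label can appear falsely internal when an outline is collected at about 5 keV and the label is mapped in a later scan. Dried, fixed cells can contract during that first exposure, in a way that substrate marks cannot correct, so two-energy work should begin with the high-energy map. Not every laboratory sees the effect, and anyone adding a 5 keV scan should try it twice on an expendable cell.

Here, barium and sulfur came from the same spectrum at every pixel. There was no earlier exposure and no interval between maps in which the cell could change. The agreement with the photograph supports this reading.

Action: Continue with the normal analysis. Inspect the spectral fits, draw the boundary from sulfur or zinc, and measure each cluster's distance from it. The channels need no registration, and no further scan is required. Report the clusters as lying within the projected cell area, since any flat map includes material above and below the cell's interior.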